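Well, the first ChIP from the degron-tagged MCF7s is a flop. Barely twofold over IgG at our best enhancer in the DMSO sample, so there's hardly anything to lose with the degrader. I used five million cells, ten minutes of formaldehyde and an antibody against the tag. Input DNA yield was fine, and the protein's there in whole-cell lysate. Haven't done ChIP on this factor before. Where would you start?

I'd start with dual crosslinking, because formaldehyde alone often captures factors poorly when they bind briefly or through other proteins. Try 2 mM DSG in PBS for 30 to 45 minutes at room temperature, then 1% formaldehyde for ten minutes, using 10 to 20 million cells per IP. Recheck shearing, aiming for 200 to 500 bp, since good input yield says nothing about size and DSG makes chromatin tougher.

Next I'd suspect the antibody, as tag antibodies that blot well can fail on fixed chromatin. Blot the input, unbound and eluted fractions. If the protein stays unbound, try a ChIP-validated antibody at about 5 µg and dilute SDS to 0.1% or less. If it's missing from the sheared input, check the pellet and ease off the sonication.

Run both fixations side by side with H3K27ac or CTCF as a positive control, two or three candidate sites and a negative region. Compare percent input, since IgG ratios are noisy. If your factor depends on oestrogen signalling, check hormone conditions too: stripped cells usually need about 45 minutes of 10 nM oestradiol.

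If pulldown works but enrichment stays low, use an antibody against the factor itself in parental and tagged cells. Signal only in the parental line means the tag is interfering and should move to the other end, while none in either questions the enhancer choice. CUT&RUN is my fallback, and I'd save the degrader until you have roughly tenfold enrichment.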